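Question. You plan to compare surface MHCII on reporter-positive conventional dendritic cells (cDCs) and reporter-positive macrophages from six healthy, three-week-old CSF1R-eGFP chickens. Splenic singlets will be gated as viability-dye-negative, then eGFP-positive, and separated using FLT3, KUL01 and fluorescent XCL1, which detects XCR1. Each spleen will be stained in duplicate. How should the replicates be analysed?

Model answer. Dead cells can bind XCL1 and pass for cDCs, but the viability gate already removes them. Before choosing a test, we should also ask whether cells admitted by a label represent the population in the claim. A label that reaches only some members leaves the others out of every replicate. In this line, roughly 20% of splenic cDCs have little or no eGFP despite undiminished surface CSF1R, so a total count needs FLT3 and XCR1 gating on all live singlets.

This comparison, however, is expressly between reporter-positive subsets. Unlabelled cells fall outside it by definition, so the eGFP gate is correct.

Keep the gating. Take the median MHCII intensity of each subset, average the duplicates, and analyse the six within-bird differences as paired data. Report the result as a comparison of eGFP-positive cDCs with eGFP-positive macrophages.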